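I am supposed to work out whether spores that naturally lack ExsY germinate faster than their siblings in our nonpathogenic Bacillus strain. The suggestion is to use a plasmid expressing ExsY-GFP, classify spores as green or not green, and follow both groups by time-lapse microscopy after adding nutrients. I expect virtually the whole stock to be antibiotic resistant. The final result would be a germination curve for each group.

My curves mean little unless the groups are real. Plasmid-borne exosporium fusions often leave many spores dark even in resistant stocks, for unknown reasons, so darkness would not show that native ExsY is missing. I need one chromosomal copy under the native promoter, which is dimmer but labels most spores. I will select a few hundred spores in brightfield and score them against an untagged control, repeating with independent preparations. I will build and count that strain before deciding whether there is any subpopulation worth timing.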